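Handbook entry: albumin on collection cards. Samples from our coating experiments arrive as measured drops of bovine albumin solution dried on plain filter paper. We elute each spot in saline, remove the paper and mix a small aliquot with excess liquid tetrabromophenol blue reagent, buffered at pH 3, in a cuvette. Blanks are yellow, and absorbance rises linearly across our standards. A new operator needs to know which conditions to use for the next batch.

An indicator's response to protein depends on the pH where the two meet. When dye and buffer are dried on filter paper, that pH need not match the stock, and starting tetrabromophenol blue at pH 4 can improve the slope. Our cards carry only sample. Colour develops in a buffered cuvette, so keep the usual pH 3 reagent.

1. Check the reagent with a calibrated pH meter. In bulk liquid, this reading reflects the conditions the dye experiences.

2. Keep the established buffer strength and mixing ratio. A small saline aliquot will barely disturb the pH, whereas making the reagent less acidic would raise the blank.

3. Elute an unused card and a card with a known albumin load alongside the samples. These reveal background and incomplete recovery.

4. Read standards and eluates at the established wavelength after the same interval, so that colour development is comparable.

5. Subtract the blank, interpolate and correct for elution volume. Dilute and repeat anything above the top standard, since linearity beyond it is unverified.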